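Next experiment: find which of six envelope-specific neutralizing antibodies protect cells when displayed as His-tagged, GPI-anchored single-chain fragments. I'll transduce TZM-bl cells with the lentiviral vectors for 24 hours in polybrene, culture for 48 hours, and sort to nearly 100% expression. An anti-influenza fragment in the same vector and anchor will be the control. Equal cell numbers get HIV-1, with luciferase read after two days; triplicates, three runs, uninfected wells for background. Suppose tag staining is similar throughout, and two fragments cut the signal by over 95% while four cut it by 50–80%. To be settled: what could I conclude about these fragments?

If the conclusion proved wrong despite good controls, the fault would have to be specific to individual fragments, since the anti-influenza control shares the vector, polybrene, anchor and sorting, at similar surface expression.

One candidate is loss of CD4 or coreceptor. A general effect of GPI anchoring would also affect the control, so each envelope-specific fragment would need to deplete receptors itself. TZM-bl cells carry abundant CD4 and CCR5, making a 95% reduction demand substantial loss, and these fragments are directed at viral envelope. That is unlikely, and receptor staining could confirm it.

Another is altered reporter behaviour, because luciferase is driven by an HIV promoter. Any activation from transduction should be shared by the control and show in uninfected wells. Selective twentyfold suppression by an externally displayed fragment has no evident mechanism.

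The supported conclusion is that all six fragments protect these cells against the tested virus, two strongly and four partially, most plausibly by blocking envelope-mediated entry. Similar tag staining makes display level an unlikely explanation for the gap, so the two strongest are the ones to advance. The ranking applies to this anchored format and strain, while breadth and protection of primary T cells need separate testing.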